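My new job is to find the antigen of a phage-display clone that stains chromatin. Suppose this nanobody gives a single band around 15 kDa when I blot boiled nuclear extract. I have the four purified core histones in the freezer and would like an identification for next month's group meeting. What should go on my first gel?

Ordinarily I'd give each histone a lane and, if all were blank, chase variants or modifications. But that assumes a denaturing band means a one-chain epitope. Chromatibody breaks the assumption, giving a band this size while recognizing H2A–H2B and neither histone separately. Its ELISA specificity is solidly repeatable. For the blot behavior I have just one nanobody's unquantified pictures to go on, so I shouldn't presume my clone is the same.

What I need most is a lane containing both partners. I'll run it beside matched single histones and the extract. Having no assembled dimer, I'll try equimolar H2A and H2B under my extract's gel conditions, remembering that simple mixing may or may not work as well.

If one histone suffices, I have my answer. If all the purified lanes are empty, a native binding assay comes next. If only the mixture reacts, I'll overlay each blotted histone with its soluble partner, and order assembled dimer for an ELISA against the subunits, coated at 10 µg/ml. I'll present the dimer as the antigen only when both agree.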